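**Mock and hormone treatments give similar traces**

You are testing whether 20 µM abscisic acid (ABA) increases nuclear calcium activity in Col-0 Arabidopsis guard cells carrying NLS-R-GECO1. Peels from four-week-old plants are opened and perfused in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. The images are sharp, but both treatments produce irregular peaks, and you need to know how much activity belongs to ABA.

**Likely cause:** The perfusate is stimulating the cells. Opening buffer seems safe because it is low in calcium and rich in potassium, yet 20 µM CaCl₂ is sufficient to produce nuclear peaks. Subtracting a mock trace will not cancel such irregular events.

**Remedy:** Keep the complete recipe for the three-hour opening period in light, but leave CaCl₂ out of the perfusate. You need no chelator. Collect five minutes of baseline at ten-second intervals, then give ABA for 45 minutes, still without calcium. End with five minutes of 100 mM CaCl₂ to test the sensor. Express fluorescence as fractional change from the baseline mean, and report area together with rises and falls of 0.5 or more.

**Verification:** This remedy rests on one sensor in one laboratory. Run mock treatments with and without calcium for the entire recording time, expecting flat traces without it.

**If trouble remains:** For persistent peaks, look for calcium carryover or drifting focus. For weak ABA responses, shorten the time peels wait without calcium.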